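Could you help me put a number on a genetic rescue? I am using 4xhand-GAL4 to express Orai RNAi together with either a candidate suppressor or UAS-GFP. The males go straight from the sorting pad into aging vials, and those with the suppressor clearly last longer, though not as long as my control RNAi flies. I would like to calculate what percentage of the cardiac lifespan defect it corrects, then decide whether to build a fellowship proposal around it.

Your suppressor might be rescuing wings. Orai knockdown with this driver damages them, probably by affecting the wing hearts, and that can account for over half of the lost lifespan. A transgene that fixed only the wings could look like a strong cardiac suppressor.

Set up all three genotypes again. On the day each male ecloses, score his wings and then cut both off near the hinge, whatever his genotype or appearance. Keep CO₂ brief and equal. Follow at least three independent cohorts of about 30 per genotype at 25 °C, ten at most per vial, counting deaths and changing food every three days.

Using the wingless Kaplan–Meier medians, calculate this for each cohort:

Percent rescue = 100 × (suppressor knockdown − GFP knockdown) / (control − GFP knockdown).

The wing share is only loosely established, so include unclipped brothers. If rescue appears only in them, it points to the wings. I would write the proposal if the benefit persists after clipping, recurs with tinC-GAL4, which spares the wings, and comes with better contractility.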